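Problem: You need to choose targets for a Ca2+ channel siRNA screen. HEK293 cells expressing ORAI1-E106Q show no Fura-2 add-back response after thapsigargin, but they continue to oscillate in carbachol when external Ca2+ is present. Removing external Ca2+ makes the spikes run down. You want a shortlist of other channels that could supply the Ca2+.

Action: Rule out leftover ORAI activity before ordering siRNAs. Influx below Fura-2's detection limit can apparently sustain oscillations, so there may be no second channel to find. E106Q largely stops spiking in HSG salivary cells, but may only dampen it in HEK293 cells. Record carbachol responses from control, mutant and ORAI triple-knockout cells in 2 mM Ca2+, with and without 5 µM Gd3+. If the knockouts run down and Gd3+ brings the mutant to their level, residual ORAI entry is the likely source. Consider screening if Ca2+-dependent spiking survives triple knockout.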